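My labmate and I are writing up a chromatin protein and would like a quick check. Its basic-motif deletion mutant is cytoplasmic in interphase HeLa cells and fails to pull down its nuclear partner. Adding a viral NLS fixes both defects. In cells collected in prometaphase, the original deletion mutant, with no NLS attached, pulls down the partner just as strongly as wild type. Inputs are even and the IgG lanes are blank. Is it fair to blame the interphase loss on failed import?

Yes. An NLS rescue can mislead when it is your only evidence of association, since the new basic signal may be filling in for the missing one at the binding surface. That is when you would test nuclear point mutants at the native core's third position.

In prometaphase, however, the nuclear envelope has broken down, and your mutant associates normally while carrying neither signal. Substitution cannot explain that band. Show it beside the rescue and draw the usual conclusion that the interphase defect reflects exclusion from the nucleus.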